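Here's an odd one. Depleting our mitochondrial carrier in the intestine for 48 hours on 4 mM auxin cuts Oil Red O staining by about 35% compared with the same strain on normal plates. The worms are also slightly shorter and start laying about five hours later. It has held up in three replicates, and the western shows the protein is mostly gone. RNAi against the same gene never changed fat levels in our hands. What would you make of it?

I wouldn't call it a fat phenotype of the carrier yet. Your comparison changes both the protein and auxin exposure, and 4 mM IAA or NAA from ethanol stocks can thin the lawn, leaving treated worms underfed. Shorter worms that lay five hours late are also developmentally younger at fixation, which could account for much of the staining difference.

One experiment should separate the possibilities. Run your strain and the intestinal TIR1-only parent on vehicle, 1 mM and 4 mM auxin, with equal amounts of concentrated bacteria and any ethanol matched to each dose. Stain at 48 hours and also at a matched stage, such as 12 hours after each group starts laying.

- If the parent loses fat too, it's auxin or food. Use the lowest dose that still depletes on a western. If lawns stay thin, water-dissolved K-NAA may help, but pilot it alongside IAA with the same controls, since their phenotypes can differ.
- If only your strain is affected and stage matching removes the difference, depletion is mainly slowing development.
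- If only your strain loses fat even when stage matched, you have good evidence for a real effect. Check pumping to see whether they eat less, and confirm with triglycerides normalized to protein.

The negative RNAi counts for little unless it removed as much protein as the degron, so blot those animals too. When staining, process all groups together and score mean intensity blind, since total signal falls with body size. If the delay makes matching awkward, start depletion in young adults.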